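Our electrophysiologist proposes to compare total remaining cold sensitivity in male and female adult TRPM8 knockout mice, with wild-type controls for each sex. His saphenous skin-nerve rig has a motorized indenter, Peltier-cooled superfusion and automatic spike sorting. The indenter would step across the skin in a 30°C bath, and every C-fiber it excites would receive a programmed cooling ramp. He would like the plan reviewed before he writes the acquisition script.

Cooling only the units found by indentation is standard, but it can leave out some of the most vigorous cold responders in this knockout. These C-fibers are mechanosensitive, yet a mechanical search can miss them where ice finds them. Each fires around three times as many spikes as an ordinary responder, so omitting them understates the total he wants. A motorized search is still a mechanical search.

Above all, he should put the same knockout filaments through both searches at 33–35°C. With the bath flow raised, he should divide filaments until each carries C-fiber activity and one to five mechanical fields, and adjust the gain to those signals. After running the indenter, he should guide a 1 cm³ ice cube slowly over the corium, close but without contact, looking for an immediate burst. Each spot is then ringed, verified as one unit, cooled to about 7°C in 60 seconds and tested mechanically.

The script should accept more than three spikes as a response and extract spike count, peak rate, threshold and the fraction fired in seconds 16–60. The overlooked class activates near 32°C, roughly 8°C warmer than the rest, and fires about a quarter of its spikes in that window. Ordinary responders fire over half there.

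Every strong, adapting unit also needs counterbalanced ramps from 34°C and 30°C. Should the strong response disappear from the lower start, any prevalence sample taken there must be repeated.

Responder percentages should come solely from indenter-found units and be treated as possibly low. Ice results belong in their own column, as positive filaments per filament tested.

If about 100 filaments yield nothing extra, the indenter alone is likely enough for mechanosensitive fibers at that baseline. If ice adds units, he should first try both searches at 33–35°C, with matched effort across all four groups.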